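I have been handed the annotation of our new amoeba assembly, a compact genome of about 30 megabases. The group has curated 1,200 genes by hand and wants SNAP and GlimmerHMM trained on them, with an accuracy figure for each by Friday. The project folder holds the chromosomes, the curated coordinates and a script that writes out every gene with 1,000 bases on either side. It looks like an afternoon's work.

If I run that script once, I could blame SNAP for errors caused by my export. Long flanks can cost it up to about ten points of exon sensitivity and specificity, enough to cancel a severalfold increase in training genes. GlimmerHMM tends to hold steady or gain slightly. Flanks train the intergenic model, which might explain this, but the cause is untested and the evidence thin. I need to check here.

I'll reserve one chromosome's genes for testing and others for tuning. Then I'll export identical training genes with 250, 500 and 1,000 bases per side, shifting exon coordinates and confirming that none disappear. Both programs get trained on all three exports and run across the tuning chromosomes.

I'll score only between curated start and stop codons, since outside predictions may be real. Exons with both boundaries right, divided by reference exons, give sensitivity. Dividing by predicted exons gives specificity.

Each program keeps its own best length. If that ranking survives resampling the training genes, I'll score the test chromosome once for Friday.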